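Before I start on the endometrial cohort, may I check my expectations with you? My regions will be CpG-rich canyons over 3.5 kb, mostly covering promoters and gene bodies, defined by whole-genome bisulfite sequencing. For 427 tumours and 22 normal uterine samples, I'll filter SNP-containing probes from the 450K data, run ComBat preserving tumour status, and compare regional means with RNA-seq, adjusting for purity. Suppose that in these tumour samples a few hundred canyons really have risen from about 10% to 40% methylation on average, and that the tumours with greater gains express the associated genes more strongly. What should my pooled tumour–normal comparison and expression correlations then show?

The signal begins as methylated DNA in a mixture of tumour and other cells. Stroma can dilute a gain, but the stated rise from 10% to 40% is already present in the samples. Purity adjustment then helps prevent cell composition from creating a correlation with expression.

After bisulfite conversion, only CpGs with probes are read. The 450K array favours promoters and islands, so a canyon whose gain lies in the gene body could be underestimated if its probes cluster at a spared promoter. Erasing the overall result would require probes to miss the gains in most affected canyons. That is unlikely for long, CpG-rich, gene-associated regions, which generally retain several island and shore probes after SNP filtering.

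The values next pass through ComBat. Preserving tumour status protects the group difference, and batch adjustment largely retains variation among tumours. Severe confounding of batch with status could distort the estimate, but typical batch shifts of roughly a few percentage points are small beside a 30-point gain. Even 22 normals should define the low baseline adequately.

The pooled comparison should therefore show clear hypermethylation of most affected, adequately covered canyons, with beta differences of roughly 0.2 to 0.3, allowing for array compression and probe placement. Across tumours, regional methylation should correlate positively with expression of the associated genes, with strength varying by gene. The plan should recover the expected association, though it will not establish that methylation causes the higher expression.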